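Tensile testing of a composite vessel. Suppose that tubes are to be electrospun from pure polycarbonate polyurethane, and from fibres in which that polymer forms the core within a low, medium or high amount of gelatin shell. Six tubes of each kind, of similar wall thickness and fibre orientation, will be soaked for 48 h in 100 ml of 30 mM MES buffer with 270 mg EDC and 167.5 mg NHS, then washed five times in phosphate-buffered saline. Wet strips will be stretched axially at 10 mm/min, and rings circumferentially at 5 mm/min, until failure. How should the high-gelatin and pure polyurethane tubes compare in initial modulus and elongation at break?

Giving every tube the same soak only makes a fair comparison if the polyurethane responds similarly when bare and when sheathed. Your bath contains roughly 14 mM each of EDC and NHS in mild aqueous buffer. EDC activates carboxyl groups, which ordinary polycarbonate polyurethane essentially lacks, and hydrolysis over two days should be negligible. Water may soften the polymer slightly, but it also reaches the cores through the gelatin, so that effect should largely cancel.

Swelling will not cancel, because gelatin takes up much more water. Using dry thickness for a wall that swelled by 20% would inflate its modulus by about 20%, so measure wet dimensions.

Hydration also raises the question of whether gelatin can reinforce the tube at all, since it is far softer wet than dry. However, your control is a porous elastomer mat whose fibres readily bend and reorient at small strains. Thoroughly cross-linked shells bond neighbouring fibres and restrict that movement. Softening would win if the shells were poorly cross-linked and heavily swollen, which is less likely with thin, accessible shells and this treatment. The bonded gelatin should also crack well before the polyurethane reaches its limit, concentrating strain in the reduced amount of core material.

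I would expect the high-gelatin tubes to have a higher initial modulus and lower elongation at break than pure polyurethane in both directions. The loss of elongation is the firmer prediction, and the stiffening should be much smaller than in dry specimens. Compare strips with strips and rings with rings, since their geometry and strain rates differ.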